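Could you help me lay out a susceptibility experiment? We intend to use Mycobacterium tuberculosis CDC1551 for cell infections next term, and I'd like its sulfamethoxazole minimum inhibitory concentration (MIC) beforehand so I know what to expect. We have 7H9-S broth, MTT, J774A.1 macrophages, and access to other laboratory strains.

Your isolate has a defect in MetH, the vitamin B12-dependent methionine synthase. B12 makes it much more susceptible to sulfamethoxazole, so plain broth can understate what the drug does inside cells.

1. Pair it with a MetH-intact strain, preferably a complemented derivative. CDC1551 alone could exaggerate activity against the species.

2. Give each strain three drug dilution series: plain 7H9-S, 7H9-S with 0.3 mM B12, and 7H9-S with that B12 plus 1 mM methionine.

3. Seed 10,000 cells per well and develop with MTT after seven days at 37°C. B12 itself may suppress growth, so discard any condition whose drug-free wells fail.

4. Check how much methionine reverses the shift. Expect partial reversal at most. Full rescue would suggest methionine shortage, while anything less leaves the likely explanation, trapped folate, unproven.

5. Confirm a shift with both strains in your macrophages in 10% fetal bovine serum, counting colonies at 0 and 72 hours with and without 40 µg/mL drug.

If B12 lowers the MIC fourfold or more, report both MICs and let the macrophage counts guide next term's work.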